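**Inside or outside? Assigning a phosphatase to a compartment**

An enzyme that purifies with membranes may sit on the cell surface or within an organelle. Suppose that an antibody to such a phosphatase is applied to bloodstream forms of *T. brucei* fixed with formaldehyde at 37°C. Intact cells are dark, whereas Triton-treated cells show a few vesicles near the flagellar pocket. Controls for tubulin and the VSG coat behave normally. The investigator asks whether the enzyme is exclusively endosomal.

These slides cannot exclude a surface pool. Formaldehyde applied to warm cells apparently stitches neighbouring VSG molecules together above smaller proteins. Detergent then opens the cell interior while leaving those proteins covered, and both controls still look correct.

The remedy is to bring the living cells to ice temperature before fixing them. Quench the culture in five volumes of ice-cold buffer (PBS at pH 7.5, 10 mM glucose, 40 mM sucrose), then collect and rinse the cells at 4°C. To the cold suspension add its own volume of chilled 6% paraformaldehyde, and allow ten minutes at 0°C. Rinse twice, transfer to poly-lysine slides, and block for an hour with 5% BSA and 0.1 M methylamine.

Stain this preparation beside a warm-fixed one, each with and without 0.1% Triton, at matched exposures. Include ISG-70, a known shielded protein. An outline that requires cold fixation but no detergent points to an external epitope under the coat. Since few proteins have been examined this way, confirm the assignment with a label that cannot cross the membrane.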